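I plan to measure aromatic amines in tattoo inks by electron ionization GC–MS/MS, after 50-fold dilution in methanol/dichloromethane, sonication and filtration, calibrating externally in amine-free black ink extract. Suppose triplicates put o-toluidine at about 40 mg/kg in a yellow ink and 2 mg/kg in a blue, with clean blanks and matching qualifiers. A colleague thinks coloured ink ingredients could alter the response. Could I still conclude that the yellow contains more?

For the ranking to be wrong despite clean blanks and matching qualifiers, something specific to the inks would have to distort their relative signals twentyfold. The step those controls cannot see is the transfer of a calibration from black ink extract to yellow and blue samples.

Coloured ingredients could indeed change the response. In GC, co-extracted material can mask active sites in the inlet and improve amine transmission, or foul the inlet and reduce it. Extraction recovery can also differ. However, electron ionization is much less prone to suppression than electrospray, and the inks have been diluted fiftyfold. Differences of tens of percent, perhaps twofold, are a reasonable rough expectation. Even if the yellow read twice too high and the blue twice too low, the true values would be 20 and 4 mg/kg. Any error from the black calibrant that affects both equally cancels in the comparison.

A second unseen route is formation of o-toluidine in the hot inlet from a yellow pigment or residual precursor containing that unit. The product would have the correct qualifiers. This could add to the yellow result, but it would have to supply about 95% of the signal to erase the difference. Such pigments are poorly soluble, filtration removes much of the solid, and inks made from them are also the ones likely to contain real residual o-toluidine. It is more a concern for the exact value than for the order, and reinjection at a lower inlet temperature would reveal it.

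The conclusion that the yellow contains more extractable o-toluidine is therefore sound. The colleague's point bears on the accuracy of the individual concentrations, so the ratio should be described as roughly twentyfold. Standard addition or a deuterated internal standard would tighten those numbers if needed, but matrix effects are very unlikely to reverse the ranking.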